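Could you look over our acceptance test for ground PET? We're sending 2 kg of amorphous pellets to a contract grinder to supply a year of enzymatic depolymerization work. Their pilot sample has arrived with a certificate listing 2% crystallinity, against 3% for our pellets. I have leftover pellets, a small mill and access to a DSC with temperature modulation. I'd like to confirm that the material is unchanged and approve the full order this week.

Approving on that certificate could label the powder unchanged when it has become substantially harder to digest. Crystallinity lumps together two kinds of noncrystalline PET: the mobile amorphous fraction (MAF), which enzymes favor, and the more resistant rigid amorphous fraction (RAF). Grinding can trade MAF for RAF without making crystals. You can see this as a shorter heat-capacity step at the glass transition, so build your test around that height.

1. Ask the contractor to pre-freeze the pellets in liquid nitrogen and keep them cold throughout. Your leftover pellets are the reference.

2. Let powder and pellets dry at room temperature. Calibrate for heat capacity, then run three 5–10 mg pans of each, 0 to 300 °C at 10 °C/min. Work from the first heating, because a second no longer reflects the grinding.

3. Draw baselines below and above the transition and measure their distance apart at its midpoint. That distance in W/g, multiplied by six at this scan rate, is ΔCp in J/(g·K). If relaxation or cold crystallization distorts a baseline, turn on modulation and read the reversing signal.

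4. Work out MAF = ΔCp/0.405. Get crystallinity from the melting and cold-crystallization enthalpies in J/g, as Xc = (ΔHm − |ΔHcc|)/140. What remains, 1 − Xc − MAF, is RAF.

5. Accept the powder only when all three agree with the pellets. Refuse it if MAF is down and RAF is up beyond your uncertainty, whatever the certificate says. Try three percentage points for Xc and five for each amorphous fraction, then adjust to your repeatability. Misreading ΔCp by 0.02 J/(g·K) uses up the whole five points.

6. Those tolerances aren't validated, and the size of the digestion penalty is uncertain because particle size also matters. Make pre-frozen and deliberately uncooled powders, hydrolyze matching sieve cuts, and see whether product release tracks MAF. Include the pilot sample, since DSC can overlook damage limited to particle surfaces.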